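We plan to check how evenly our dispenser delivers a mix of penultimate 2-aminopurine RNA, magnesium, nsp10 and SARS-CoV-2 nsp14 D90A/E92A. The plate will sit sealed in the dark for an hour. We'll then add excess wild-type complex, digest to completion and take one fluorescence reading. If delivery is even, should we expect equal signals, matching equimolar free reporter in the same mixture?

Photobleaching is no concern with dark storage and a single reading. The hour that substrate spends with a nominally dead enzyme is more interesting, since even slight turnover accumulates during a wait. Experience with D90A/E92A varies between labs: it can slowly release this reporter with nsp10, or appear inert by FRET and gel. Before calling it inactive, you would need to test its subunits apart and mixed.

That matters only when the answer depends on how much RNA survives the wait. You finish by releasing all the reporter, and it is equally bright whichever enzyme freed it. Expect equal signals near the free-reporter standard if delivery is even, and run the dispenser check as planned.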